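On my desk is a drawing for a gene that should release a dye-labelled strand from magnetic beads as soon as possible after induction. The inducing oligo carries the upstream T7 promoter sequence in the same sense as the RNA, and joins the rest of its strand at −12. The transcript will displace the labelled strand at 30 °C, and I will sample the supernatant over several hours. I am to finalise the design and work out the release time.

The oligo has the same sense as the RNA, which makes it part of the non-template strand. That is where the nick will sit, and it is the slow placement. Transcription is slower than with a template nick, and RNA-driven displacement takes about twice as long. The unbroken template in the drawing looks reassuring, but copying it would build in a delay nobody wants.

I will redraw the gene with the non-template strand running all the way through. The new inducer will supply the upstream template segment, meeting its neighbour at −12, and I will use one equivalent per gene.

Release from beads may add time of its own, so I must measure our timing and ratio. I will run the old and new layouts with the same transcript, next to an intact promoter and uninduced samples, all from one enzyme batch. Sampling must start early enough to catch onset delay and half-time, because stripped beads all look alike. If the layouts tie, gene concentration is my adjustment. I am submitting the template-nicked drawing.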